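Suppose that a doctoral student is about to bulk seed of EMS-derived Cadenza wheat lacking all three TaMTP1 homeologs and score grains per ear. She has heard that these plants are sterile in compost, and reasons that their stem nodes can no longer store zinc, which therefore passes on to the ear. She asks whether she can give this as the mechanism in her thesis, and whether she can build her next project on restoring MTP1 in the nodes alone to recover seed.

In unsupplemented compost containing about 40 mg/kg zinc, Cadenza triple knockouts accumulate roughly three times the usual zinc in their anthers and carpels. Their pollen lacks starch and fails to germinate, their stigmas are poorly formed, and neither selfing nor wild-type pollen produces seed. Sandy soil at 20 mg/kg allows normal height but still no selfed grain.

The student can state firmly that complete loss of MTP1 causes the sterility and that excess zinc does the harm. She cannot state that the nodes are responsible. That explanation is plausible but unproven, because zinc storage could also fail within the flowers themselves, and high floral zinc does not distinguish the two. A suitable sentence would be, "The sterility results from zinc toxicity, possibly because the nodes retain less zinc." Restoring MTP1 in the nodes is thus a test of her idea, and her seed supply should not depend on it.

A dependable supply comes from the following procedure, which returns selfed seed set to wild-type levels and permits crossing in either direction.

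1. Genotype the seedlings early and wash all compost from their roots.
2. Transplant knockouts and wild-type siblings into equal volumes of sand and perlite.
3. Make a feed of 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, at pH 5.8.
4. Apply it three times a week until the plants mature.
5. Keep siblings with a functional allele in compost as a fertile reserve.

The success of this regime does not reveal which tissue is at fault. She should bulk her seed in sand and perlite now, and write the node project as a hypothesis to be tested against storage failure in the flowers.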